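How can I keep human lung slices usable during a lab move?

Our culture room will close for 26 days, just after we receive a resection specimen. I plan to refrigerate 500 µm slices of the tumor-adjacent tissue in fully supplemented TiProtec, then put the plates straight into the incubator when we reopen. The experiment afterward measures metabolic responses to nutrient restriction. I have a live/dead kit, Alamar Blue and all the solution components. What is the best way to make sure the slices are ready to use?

Most people would make the complete recipe, stain a punch on reopening, and proceed if most cells looked alive. That can pass tissue with very little metabolic activity, because cells can keep intact membranes while barely working.

For 26 days, the most useful change is to leave out deferoxamine and LK 614. These iron chelators protect many cell types against cold, and they make little difference to lung slice metabolism at two weeks. By three weeks, however, expect about half the activity you would have had without them, and by four weeks about a fifth. Staining can look alike either way. They may remove iron that cells need during rewarming, though the cause is unproven.

Here is what I would do.

1. Give the slices a night in culture medium, then take 4 mm punches.
2. Read a fresh baseline in triplicate, with two hours in Alamar Blue in warm, phenol-red-free DMEM/F-12. Run tissue-free blanks too.
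3. Randomly assign most punches from each slice to chelator-free TiProtec, and a few to the complete recipe as a check.
4. Keep each at 4 °C in 500 µL with 1% penicillin/streptomycin. Do not change the liquid.
5. On day 26, give them three hours at 37 °C in that same liquid.
6. Repeat the triplicate assay for each formulation and calculate 100 × (stored signal − blank) / (baseline signal − blank). Let this percentage decide whether the tissue is usable.

The side-by-side check is worthwhile because this advice rests on few donors and a single metabolic assay. Even without chelators, plan on losing about half the fresh activity. If you can borrow an incubator and start within 14 days, do that.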